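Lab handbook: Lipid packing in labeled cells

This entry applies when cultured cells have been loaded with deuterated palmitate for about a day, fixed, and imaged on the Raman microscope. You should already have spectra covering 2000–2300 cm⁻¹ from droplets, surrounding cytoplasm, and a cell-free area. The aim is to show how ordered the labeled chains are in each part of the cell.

1. Choose DPPC-d62 and DOPC as standards, because together they span nearly all cellular states. Palmitic acid-d31/oleic acid blends miss the ordered band that loaded droplets can show.
2. Measure dried spots at DOPC/DPPC-d62 ratios from 0 to 8 in half steps, sampling about ten positions to detect uneven mixing.
3. Interpolate the normalized spectra and fit each pixel, including background and a linear baseline. Lower ratios mean greater order, and loaded droplets should approach zero.
4. Examine residuals, because droplets can fall beyond pure DPPC-d62 and only fixed HeLa cells support this calibration.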